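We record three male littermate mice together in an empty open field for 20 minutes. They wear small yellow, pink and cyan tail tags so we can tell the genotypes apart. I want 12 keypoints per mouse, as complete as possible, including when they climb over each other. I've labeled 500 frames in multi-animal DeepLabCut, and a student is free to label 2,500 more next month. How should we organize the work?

Before the student starts, move your annotations into a single-animal project. Multi-animal mode must assemble and link detections, so it loses points and swaps mice in pileups. Thousands more labels will barely change that. Single-animal mode always outputs every named point, and even small tail tags can supply identity.

Set `multianimal=False` and define 36 parts, such as `yellow_snout`, `pink_snout` and `cyan_snout`, with no skeleton links between mice. Assign each existing label according to its tag. Train, then have the student add contact-rich batches of about 200 frames until held-out accuracy plateaus.

Support for this approach is still thin, so test both projects on hand-labeled crowded and uncrowded clips that neither has seen. Count points with the right mouse and landmark within your distance tolerance, and divide by all ground-truth points. Dividing by predicted points would hide the losses.

Tally misplacements, landmark confusions and identity errors separately, because the first two may rise. Screen for jumps and impossible body lengths, and cut stretches when a mouse is absent, since it still gets predictions.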